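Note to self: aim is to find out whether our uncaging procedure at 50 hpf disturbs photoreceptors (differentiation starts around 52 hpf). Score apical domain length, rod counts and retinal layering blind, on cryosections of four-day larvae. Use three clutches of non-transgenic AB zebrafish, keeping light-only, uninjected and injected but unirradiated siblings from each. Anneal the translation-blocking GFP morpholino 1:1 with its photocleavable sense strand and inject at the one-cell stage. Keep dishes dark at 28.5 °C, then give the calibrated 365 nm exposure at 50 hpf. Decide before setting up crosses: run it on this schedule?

The fully treated larvae will have experienced an injection, two days with the duplex, ultraviolet light, and the release of morpholino and cleavage fragments. Can those contributions be separated? Injected but unirradiated siblings cover the needle and duplex, light-only siblings cover the exposure, and uninjected siblings give the baseline. A defect confined to the full treatment would point to the released products or their combination with light, which is part of what I want to detect.

Could knockdown itself confuse matters? Non-transgenic AB fish have no GFP transcript, so the morpholino has no intended target. For the same reason, a little premature release cannot silence an intended retinal gene, and any general toxicity from leakage would appear in the unirradiated group.

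Is 50 hpf too late, given dilution of the oligos and pigment in the eye? Both could limit knockdown, and would matter if I were testing efficacy. Here I am asking whether the procedure, at its actual dose and time, causes harm. Dilution and shielding belong to that procedure. A clean result will support its tolerability without showing that a future targeting morpholino works or is equally harmless.

Does darkness distinguish the groups? All dishes share it, along with temperature, so any influence on photoreceptor maturation is common to them. Drawing every group from each of three clutches similarly balances parentage. Injection might delay development slightly and shorten apical domains, but the injected controls would share that delay.

Can the endpoint register damage? Exposure falls just before differentiation, and by four days the layers are established, rods can be counted and apical domains can be measured. A brief disturbance that fully recovers could be missed, but lasting loss or malformation should be accessible. Variation in section plane adds noise, with no evident reason to follow treatment, and blind scoring guards against biased reading.

Each incidental difference has a sibling group to account for it, and the timing matches the question. I will set up the crosses and run it on this schedule.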